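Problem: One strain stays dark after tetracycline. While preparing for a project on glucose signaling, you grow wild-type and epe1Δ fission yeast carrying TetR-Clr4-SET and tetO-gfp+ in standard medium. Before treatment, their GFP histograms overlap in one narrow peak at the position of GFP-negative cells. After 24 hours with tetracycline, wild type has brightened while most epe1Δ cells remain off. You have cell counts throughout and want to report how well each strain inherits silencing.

The usual approach is to divide the final off fraction by the initial off fraction and call the result retention. Its flaw is that it cannot correct for cells that began with different chromatin. That matters with git3Δ or low glucose, which, on limited evidence, weaken this reporter's silencing before tetracycline even though they lower Epe1. Poor initial silencing can then pass for memory loss.

Here the two strains began in the same fully silenced peak, so that problem is absent. Go ahead with the standard calculation.

1. Apply the same cell and singlet gates to every sample, using data collected at the same instrument settings.
2. Fix the off gate at the 99th percentile of the GFP-negative cells, and keep it unchanged across strains and time points.
3. Record the off fraction before tetracycline and at 24 hours for each culture.
4. Calculate retention as the 24-hour off fraction divided by the starting off fraction. Nearly all cells began off, so the denominator is stable.
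5. Calculate doublings as the base-2 logarithm of the fold increase in cell number, allowing for any dilutions. Report retention against doublings as well as hours, because slower division can make silencing appear more persistent.
6. Summarize independent cultures with their spread, and show the starting histograms next to the final ones so readers can see the shared baseline.

Read greater retention in epe1Δ over comparable doublings as stronger inheritance of silencing. This is the expected behavior: Epe1 opposes heterochromatin, so wild type loses the silent state once the tethered enzyme is released, while cells lacking Epe1 largely keep it. The dark culture does not indicate a fault in the assay, and you do not need presorting or a second reporter to make this comparison.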